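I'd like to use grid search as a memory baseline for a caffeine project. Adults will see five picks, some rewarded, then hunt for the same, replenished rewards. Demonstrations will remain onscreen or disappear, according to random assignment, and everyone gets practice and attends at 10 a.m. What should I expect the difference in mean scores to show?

Time of day would worry most people, but you've fixed it.

I'd look at your use of one number for many individuals. When contributors behave differently, their summary can describe none of them. A neuron firing at two opposite points of a stimulation cycle, for instance, can seem unresponsive because the timings cancel.

Your mixture would dilute instead. Expect a modest deficit with hidden demonstrations, possibly produced largely by a few people, and so an exaggerated baseline for forgetting.

Removing the display can lead a minority to reproduce the entire demonstration, including unrewarded picks. The reason is unknown, and practice doesn't prevent it. Plot everyone's repeated misses separately from their omitted hits. Identify those who copy exactly on half or more of the trials containing a miss, compare their prevalence between conditions, and show the deficit with and without them before labelling it memory.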